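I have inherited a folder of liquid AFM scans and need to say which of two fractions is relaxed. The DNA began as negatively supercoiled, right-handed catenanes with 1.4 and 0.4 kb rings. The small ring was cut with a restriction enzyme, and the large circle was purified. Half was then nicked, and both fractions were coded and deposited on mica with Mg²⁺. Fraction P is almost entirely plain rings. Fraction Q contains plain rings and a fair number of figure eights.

Most people would start by counting crossings and calling the more open fraction relaxed. Is there any reason I shouldn't?

I would hesitate if the rings were still interlocked. Right-handed linking favors a positive loop that a nicked ring forms easily and negative supercoiling resists. Once magnesium deposition has removed most plectonemes, that can leave nicked catenanes looking the more tangled. But cutting the small ring released the large one, and the induced writhe went with the link. I have ordinary circles, so the ordinary reading applies.

I will classify all the shapes first, keeping a tally of unreadable ones. Then I will check that traced contours are within about 7% of 480 nm and compare self-crossings per molecule. I should expect only a modest gap, because such a short circle retains little writhe on this surface. The plain rings in Q therefore need not be damaged.

If the counts bear out my first look, I will report P as nicked and Q as supercoiled.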